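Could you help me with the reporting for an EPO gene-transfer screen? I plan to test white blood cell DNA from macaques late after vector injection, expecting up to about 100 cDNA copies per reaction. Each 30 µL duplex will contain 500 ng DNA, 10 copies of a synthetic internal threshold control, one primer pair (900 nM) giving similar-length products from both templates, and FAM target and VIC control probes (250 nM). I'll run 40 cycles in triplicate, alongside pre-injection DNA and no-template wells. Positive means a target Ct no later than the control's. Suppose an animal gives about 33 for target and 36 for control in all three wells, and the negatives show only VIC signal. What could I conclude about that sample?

Let's start with what the two curves measure. We have 10 control copies crossing at 36 and the target crossing three cycles earlier. With near doubling and comparable probe responses, that is about eight times as much template, or roughly 80 copies, which sits within the expected range.

Now, both templates use the same primers, so could the target delay the control and move our cutoff? At 900 nM in 30 µL, we have about 16 trillion molecules of each primer. Competition becomes serious as product approaches plateau, whereas a curve crosses threshold well before that. With only a three-cycle lead, the target should still be short of plateau when the control crosses, and similar product lengths give neither a large advantage. We might see a lower VIC plateau or a slight delay, but competition would have to create the whole three-cycle gap to overturn the call. It also requires the target to be the more abundant template in the first place. We can check this directly by comparing the control Ct with that in the pre-injection wells, which contain the same genomic background.

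We should also allow for sampling, because a nominal 10 copies varies by about three between wells. That typically moves the control by roughly half a cycle, which matters for borderline samples but cannot reasonably explain this gap in all three wells. Meanwhile, VIC without FAM in the negatives tells us that those reactions worked and that neither host DNA nor the reagents generate target signal.

So we can report this sample as positive for EPO cDNA, above the 10-copy threshold in all three replicates, with valid controls. The level is roughly 80 copies per 500 ng, as a semi-quantitative estimate. This supports persistence of vector-derived sequence in the white cell DNA at that time, without establishing integration or EPO expression.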